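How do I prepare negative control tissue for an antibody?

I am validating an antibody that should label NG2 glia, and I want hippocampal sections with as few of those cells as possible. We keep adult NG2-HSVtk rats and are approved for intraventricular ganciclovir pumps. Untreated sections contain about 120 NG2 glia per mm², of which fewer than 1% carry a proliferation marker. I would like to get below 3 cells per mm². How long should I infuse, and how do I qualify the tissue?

Most people would start from the proliferation index, reason that ganciclovir kills dividing cells, and book several weeks of infusion. At a high dose, two days should be enough.

The resting index stops applying once cells start dying. NG2 glia divide to fill vacancies, and under continuous infusion the replacements become vulnerable too. This feedback appears to sweep through nearly the whole population within 48 hours. Even a middle estimate, such as a third surviving, would be dozens of times too high.

1. Set the dose. Micrograms per day equal concentration in mg/ml × flow in μl/h × 24. Running 10 mg/ml at 1 μl/h supplies 240 μg daily.

2. Multiply control density by the expected surviving fraction. After one day, 120 × roughly 0.15 gives 18 cells per mm², with wide scatter. After two, the fraction is below 0.01, leaving about one cell per mm² or fewer.

3. Collect at 48 hours with the pump still running. A twentyfold lower dose should reach a similar endpoint in about a week. Use hippocampus near the ventricle, since these timings may not apply to distant tissue, systemic dosing or tissue taken after withdrawal.

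4. Count cells positive for both NG2 and Olig2 using established antibodies, because debris and pericytes also stain for NG2. Score each hemisphere separately and bank the infused side, where loss is greater.

5. Confirm that Olig2-positive, NG2-negative cells have not increased, as that would suggest the glia merely lost their marker.

6. Give BrdU during infusion and sample some rats within the first day to test recruitment. Assess specificity with drug-treated wild types, pericyte coverage and blood-brain barrier leakage.

Expect inflammation and the loss of most hippocampal neurons, so a vanished antibody signal will not prove specificity by itself. These expectations rest on one transgenic line, and other labs report mixed outcomes, so qualify a pilot batch first.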